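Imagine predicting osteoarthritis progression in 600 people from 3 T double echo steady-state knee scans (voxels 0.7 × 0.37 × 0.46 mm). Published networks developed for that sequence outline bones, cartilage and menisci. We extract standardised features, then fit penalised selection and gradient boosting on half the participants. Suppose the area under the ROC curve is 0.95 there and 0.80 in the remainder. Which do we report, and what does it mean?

Let's ask what differs between our two halves. They share a sequence and segmentation networks, but only the first half's outcomes guided feature selection and boosting. Both steps can fit noise, so 0.95 is optimistic and a drop is expected.

Could the second half be flattered too? That would need outcome information to cross the split. We divided by participant and selected features within the training half, which closes the main routes. Scaling should also use training values, although pooled scaling would barely matter.

Would segmentation errors cancel? Not necessarily, since damaged cartilage is harder to outline. But the networks suit this sequence, and their errors are already reflected in the held-out score. They matter more if we change scanners or populations.

So we report 0.80, giving 0.95 only as apparent training performance. With 300 test participants, of whom perhaps a third to a half progress, the 95% confidence interval would be roughly 0.75 to 0.85. It means that a randomly chosen progressor outscores a randomly chosen non-progressor about 80% of the time in similar people scanned this way. That is useful, internally validated discrimination, though it does not mean 80% accuracy or establish calibration.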